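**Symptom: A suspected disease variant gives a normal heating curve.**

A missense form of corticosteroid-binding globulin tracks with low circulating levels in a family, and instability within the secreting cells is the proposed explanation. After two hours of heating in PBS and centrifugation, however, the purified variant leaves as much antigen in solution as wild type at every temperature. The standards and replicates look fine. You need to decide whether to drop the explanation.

**Possible cause:** Dilute buffer lacks the macromolecular crowding that promotes aggregation in cells, so it can conceal a real defect.

**Remedy:** Heat fresh aliquots of both proteins side by side, with and without 30% (w/v) Ficoll. After cooling, dilute all samples to equal, low Ficoll levels before spinning. Normalize to matching cold controls and fit the four midpoints. If the variant falls further below wild type in Ficoll, beyond experimental uncertainty, PBS was masking a weakness. How commonly this occurs is unknown, so run the comparison before abandoning the explanation.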